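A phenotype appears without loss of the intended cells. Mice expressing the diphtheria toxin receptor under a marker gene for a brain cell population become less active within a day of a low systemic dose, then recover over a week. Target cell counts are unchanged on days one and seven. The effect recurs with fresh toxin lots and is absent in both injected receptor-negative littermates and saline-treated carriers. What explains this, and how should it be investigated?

My best bet is that the toxin is hitting receptor-expressing cells outside the population you counted, probably in the periphery. Your controls show that both toxin and transgene are required, and a low systemic dose reaches peripheral tissues much more readily than most of the brain. Many brain markers are also expressed in gut, endocrine tissue or peripheral ganglia. If your line combines Tmem119 and Cx3cr1, suspect lung interstitial macrophages, which express both and can die at doses that spare microglia, though whether their loss reduces activity is uncertain. Peripheral injury could cause sickness behaviour, followed by recovery through replacement or compensation. If the receptor is Cre-dependent, even brief developmental expression can leave unexpected tissues sensitive.

Next most likely is loss of a small, uncounted brain population near a leaky barrier, such as the area postrema or median eminence. Sublethal impairment of the intended cells is less likely, because toxin reaching the cytosol usually kills. Neuronal loss can take two weeks or more, though, so add a later count.

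I would dose three or four carriers and receptor-negative littermates per time point, and collect at 24 and 72 hours, since some populations refill within a week. Record weight, temperature, food intake and glucose, and take blood counts and chemistry. Check body-wide expression data for your marker to prioritise tissues. Examine gut, pancreas, liver, lung, kidney, heart, adrenals, pituitary, ganglia and brain with H&E and cleaved caspase-3. For a microglial marker, also count lung interstitial macrophages by flow, separately from the abundant alveolar macrophages that can mask their loss. Map receptor expression in untreated carriers, since dosing may erase the cells you are looking for. Probes specific to the human or simian HBEGF transgene avoid confusion with mouse Hbegf.

The most direct functional test is a small, titrated dose into the target region, with the same amount given systemically to other carriers. Local ablation without early inactivity points to cells elsewhere, and the tissue survey should identify candidates. Inactivity after local delivery alone would bring the target or its neighbours back into consideration.

Local dosing may also be your fix. Failing that, use a locally injected Cre-dependent viral receptor or caspase in mice carrying only a suitable Cre driver. Avoid raising the systemic dose until you know which tissue is being injured.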